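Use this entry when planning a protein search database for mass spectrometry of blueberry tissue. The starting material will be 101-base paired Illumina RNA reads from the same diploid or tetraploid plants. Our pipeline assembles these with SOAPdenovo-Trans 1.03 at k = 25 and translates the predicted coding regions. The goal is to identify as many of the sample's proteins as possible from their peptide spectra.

1. Run Rcorrector with default options, because corrected reads generally assemble more completely. Retain the raw files for finding variant peptides, as correction may conceal real alleles.

2. Process the output in Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30. This is the critical step. Substituting a mild Skewer trim cuts this pipeline's recovery of conserved BUSCO genes by about half, and a search cannot identify proteins missing from its database.

3. Proceed even when nearly a quarter of the reads are removed, because the smaller set assembles into more genes. Do not borrow mild settings from Trinity or Trans-ABySS protocols, where they usually bring a slight gain.

4. Assemble the same reads at k = 21 and with multiple k-mers, and compare BUSCO scores with Trinity run on mildly trimmed reads. Both settings can draw level with Trinity or pass it. Check the coding regions too, since multiple k-mers sometimes lower contiguity and accuracy.

5. Translate the assembly with the best recovery of intact genes, append common contaminant proteins, and search the spectra against it.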